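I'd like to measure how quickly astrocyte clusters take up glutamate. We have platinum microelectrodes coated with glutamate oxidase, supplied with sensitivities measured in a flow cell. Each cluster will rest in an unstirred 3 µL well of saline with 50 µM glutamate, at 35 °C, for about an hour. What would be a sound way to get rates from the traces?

Those sensitivities were obtained with a stream sweeping the probe, whereas your wells retain whatever the probe gives off. When detection relies on converting one molecule into another, retained product can go on generating signal after its source has dwindled.

Glucose oxidase electrodes can fail this way in still drops, because what they detect is hydrogen peroxide. Your enzyme makes peroxide too, so I suspect that glutamate would read high and uptake would look slow. It's only a suspicion, since even glucose setups vary and your cells may remove some peroxide.

To settle it, put a matching coated electrode without enzyme in each well, and include cell-free wells for the full hour. You can calibrate directly if the enzyme-free current is a small share of the signal and the cell-free wells give the right concentration once evaporation is allowed for.

Should peroxide prove substantial, model it together with glutamate. Measure its clearance constant in a still, peroxide-only well. Record clusters until the slow decay is clear, probably for hours, and multiply background-subtracted current by present volume over starting volume. Fit two exponentials, one matching clearance. The other rate constant, minus the enzyme's own, estimates uptake. This assumes first-order uptake, which may fail at 50 µM, so repeat at a lower concentration and confirm by assaying glutamate in harvested liquid.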